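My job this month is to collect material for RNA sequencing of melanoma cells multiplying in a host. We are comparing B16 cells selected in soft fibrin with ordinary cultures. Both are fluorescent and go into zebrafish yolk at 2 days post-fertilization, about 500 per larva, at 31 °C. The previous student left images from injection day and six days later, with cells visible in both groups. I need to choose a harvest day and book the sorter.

The harvest has to catch the grafts while they are expanding, and visible cells on day six do not tell me when that happens. Yolk B16 can roughly double over three days, with fibrin-selected cells rising further, and then both populations can fall steeply at 5 to 6 days post-fertilization. A late harvest could give me the expression profile of survivors, which I would mistake for a growth program.

That pattern comes from one model, and other labs' experience is uneven. Our cells might never expand in yolk, so the booking must wait for a pilot.

First I will put each population into yolk and, in sibling larvae, the perivitelline space, all at 31 °C. I will image each fish daily. Its burden B will be area multiplied by mean intensity, added across every tumor site, once I have confirmed that this scales with injected cell number. I will graph 100 × B(t)/B(0) with both fish age and days after injection on the axis.

If there is a peak, I will fix that day for the main analysis and keep net growth, B(peak)/B(0), apart from persistence, B(final)/B(peak). If there is none, B(final)/B(0) will do. Distant foci get their own count, because dissemination can outlast growth. Should we also want vessel exit, I will inject pericardially and take the extravasated fraction of tail tumor area at 12 hours.

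Any drop calls for dexamethasone at a tolerated dose beside a vehicle group. Preventing the drop would favor host rejection, although the steroid does too many things to reveal a mechanism. Failure would send me to check its effectiveness, fish health, and reporter expression. Treated fish will stay out of the sequencing samples because steroids alter transcription.

Finally, I will book the sorter for a day when both populations are still rising, at a site that supports them both.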